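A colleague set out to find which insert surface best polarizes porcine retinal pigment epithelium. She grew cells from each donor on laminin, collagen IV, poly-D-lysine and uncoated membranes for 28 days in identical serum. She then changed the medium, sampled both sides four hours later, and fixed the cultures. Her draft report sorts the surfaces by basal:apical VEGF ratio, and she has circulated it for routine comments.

Redo the ranking using the basolateral:apical distribution of bestrophin-1 (BEST1), and move VEGF to a supporting role. A four-hour collection can hide or reverse the expected basal bias on coated membranes even when the cells are correctly organized. The draft therefore risks rejecting good coatings in favor of none. Coatings might retain basal VEGF, or the bias might take longer to emerge, but both explanations are untested.

The fixed cultures allow a direct check. Pass them through sucrose, prepare 10 µm frozen cross-sections, and image BEST1 with a nuclear stain at around 63×. Normalize each side's total fluorescence to its signal area, then express the basolateral figure as a multiple of the apical figure. A multiple greater than one shows the proper orientation, whatever the medium contained.

The revised table should list each surface's mean and its spread across donors. Where differences lie within that spread, report a tie and choose on resistance, morphology and culture success. Confirm that the preferred surface also gives unbroken ZO-1 junctions, circumferential actin and few mesenchymal cells.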